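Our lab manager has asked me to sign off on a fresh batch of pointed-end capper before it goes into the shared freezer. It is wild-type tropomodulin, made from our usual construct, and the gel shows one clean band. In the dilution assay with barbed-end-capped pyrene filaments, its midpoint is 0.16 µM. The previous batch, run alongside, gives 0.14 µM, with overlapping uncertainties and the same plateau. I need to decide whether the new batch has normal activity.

Would a shrinkage assay mislead me here? It could if I were ranking an unfamiliar capper, since some block growth at much lower concentrations than they need to slow subunit loss. But this is ordinary tropomodulin, which does both half-maximally at about 0.1 to 0.2 µM, so the routine comparison is enough.

The midpoint ratio is 0.16/0.14, or about 1.1, and the difference is within uncertainty. The plateaus agree, and both midpoints fall in the expected range. I'll log the half-maximal inhibitory concentration and release the batch.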